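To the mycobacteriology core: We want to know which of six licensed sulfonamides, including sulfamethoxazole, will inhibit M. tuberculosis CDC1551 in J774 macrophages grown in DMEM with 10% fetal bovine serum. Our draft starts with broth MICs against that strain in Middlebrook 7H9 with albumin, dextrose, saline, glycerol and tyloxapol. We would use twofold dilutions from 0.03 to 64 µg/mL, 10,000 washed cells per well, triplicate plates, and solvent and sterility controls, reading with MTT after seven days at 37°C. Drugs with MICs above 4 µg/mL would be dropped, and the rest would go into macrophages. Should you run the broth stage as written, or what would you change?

The broth stage records the concentration that suppresses MTT reduction by free bacteria in 7H9. You would use it to declare that a drug cannot inhibit bacteria inside a macrophage. A false pass gets corrected at the next stage, but a false rejection is permanent, so the exclusion rule deserves most of the scrutiny.

The mechanics are reasonable. Sulfonamides suffer from heavy inocula and carried-over para-aminobenzoate, and your small, washed inoculum limits both. Bacteria divide for a while on existing folate, which may blur the endpoint, but seven days should separate them from untreated controls. Albumin binding is somewhat greater in supplemented 7H9 than in 10% serum, although roughly twice the albumin should cost at most about one dilution. The folic acid in DMEM is unlikely to rescue directly an organism that makes its own folate.

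The weak link is treating 4 µg/mL as a boundary for intracellular activity. Sulfonamides are modestly potent drugs, and sulfamethoxazole circulates at tens of micrograms per millilitre. An MIC of 8 or 16 would therefore be compatible with useful inhibition, and ordinary twofold scatter could decide a borderline drug's fate. Nor need the ranking carry over. These weak acids differ in ionisation and cell entry, while the bacterium's growth rate and supply of antagonising metabolites change in the phagosome. Triplicate plates cannot correct those differences. With only six candidates, the filter saves little work and could plausibly discard every one.

Remove the 4 µg/mL cutoff. Run the broth MICs otherwise as written, and take all six drugs into macrophage dose responses, read by colony counts with host-cell viability alongside. Losing an active drug to the cutoff is a risk rather than a certainty, but I am confident it outweighs the saving.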